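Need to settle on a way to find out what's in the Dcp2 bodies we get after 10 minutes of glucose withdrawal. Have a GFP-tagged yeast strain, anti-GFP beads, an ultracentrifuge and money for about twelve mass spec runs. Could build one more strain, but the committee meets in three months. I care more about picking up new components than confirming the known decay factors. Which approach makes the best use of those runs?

I'd enrich the bodies by centrifugation, then capture them on your anti-GFP beads. A pulldown from whole lysate would mostly return soluble Dcp2's known partners.

1. Grow about 1 litre per sample to OD600 0.6. Filter, transfer to warm glucose-free medium for 10 minutes, filter again and freeze in liquid nitrogen. Skip cycloheximide, which dissolves P-bodies.
2. Cryomill and thaw into buffer with 100 mM potassium acetate, 2 mM magnesium, 0.2% NP-40, and protease and RNase inhibitors.
3. Clear at 2,000 × g for 2 minutes, then pellet at 18,000 × g for 10 minutes. Resuspend gently, bind for an hour in the cold and wash three times.
4. Run four biological replicates each of tagged starved, tagged fed and untagged starved cells. Prioritize proteins enriched over both controls.

Before spending any runs, check by microscopy and western that foci survive lysis and starvation shifts Dcp2 into the pellet. Even then, loosely held components may be lost. That's uncertain for glucose withdrawal, so also pilot crosslinking before harvest (1% formaldehyde, 1 hour on ice, then 0.1 M glycine), heating eluates for 20 minutes at 95°C to reverse it. Crosslink all twelve samples if native foci dissolve or fixation adds starvation-specific bands on a silver stain, provided cytosolic Pyk1 stays soluble.

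If capture is poor, compare fed and starved 100,000 × g pellets and supernatants in triplicate, accepting that other condensates will contribute. TurboID is better for transient partners, but a 10 minute window in starving yeast makes it a gamble.

Aim for data by week six, and save the strain construction for tagging your best hit with mCherry to show colocalization.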